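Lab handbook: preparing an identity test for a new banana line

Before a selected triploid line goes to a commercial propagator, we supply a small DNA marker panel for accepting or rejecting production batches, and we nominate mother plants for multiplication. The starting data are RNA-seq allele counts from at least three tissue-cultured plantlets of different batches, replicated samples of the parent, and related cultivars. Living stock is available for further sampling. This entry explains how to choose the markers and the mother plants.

Establish what the stock contains before designing the panel. Its plantlets may be chimeric or carry different deletions, so a panel built only from shared variants can pass plants that differ by megabases.

1. Select sites heterozygous in every parental sample, initially requiring depth above 10 and more than five reads for each allele. A loss is only interpretable against a reliable baseline.

2. Map allele losses in each plantlet separately. This step matters most, because requiring agreement can remove the deletion that most of the stock carries, and pooling can disguise it. Keep both shared and sample-specific runs, including those only a few genes long. Measure background between parental samples, since differences between plantlets may be real.

3. Inspect the heterozygous sites remaining in each run, including any dropped by SNP-cluster filters. Losing one copy should reduce their number and shift them from 1/3 or 2/3 toward 1/2.

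4. Accept incomplete losses. When a proportion f of cells has the deletion, an allele unique to that copy is expected at roughly (1−f)/(3−f).

5. Sequence two sites per region in genomic DNA to exclude expression effects. Survey dozens of plants and several organs, with parental controls, because a few replicates cannot show prevalence and leaves may retain an allele that roots lack. Confirm copy number by digital PCR.

6. Choose identity markers from point variants present in every replicate and absent from the parent and related cultivars. Agreement is appropriate here because these markers must recognize every plant. Validate them in independent plants.

7. Nominate mother plants that show the desired trait and have matching deletion profiles across organs. Supply the deletion assays alongside the identity panel, and recheck the propagated plants, since sampling can miss a lineage. Neither kind of marker is thereby shown to cause the trait, and unexpressed or homozygous regions remain unexamined.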